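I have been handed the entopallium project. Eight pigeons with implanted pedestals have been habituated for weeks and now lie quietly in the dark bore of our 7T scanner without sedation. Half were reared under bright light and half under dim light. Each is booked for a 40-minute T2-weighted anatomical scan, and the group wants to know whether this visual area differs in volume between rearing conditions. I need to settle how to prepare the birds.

Birds this comfortable will probably nod off. Would that hurt? It would if I were measuring BOLD responses to flashes, because closed eyes and drowsiness should shrink the average. Then I would withhold water overnight, with approval, and give a sip with every flash.

But my outcome is volume from an anatomical image, and the entopallium keeps its boundaries during a nap. The birds can keep their water bottles. I will fix each head, scan as usual, check for motion blur, and outline the region blind to rearing condition.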